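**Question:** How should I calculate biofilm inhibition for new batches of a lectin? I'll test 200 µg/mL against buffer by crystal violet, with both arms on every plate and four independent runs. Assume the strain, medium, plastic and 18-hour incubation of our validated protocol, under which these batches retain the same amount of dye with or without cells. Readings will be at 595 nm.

**Best answer:** Plate-to-plate variation is the familiar worry, and having both arms on every plate covers it.

An additive that produces its own signal does raise the question of whether a cell-free measurement carries over to cultures. Some proteins stain more in sterile wells, probably because they coat unoccupied plastic, and subtracting that reading invents inhibition. This requires the background to differ with and without cells, however, and under your conditions it is established to be equal.

Use ordinary matched blanks. Subtract sterile medium with lectin from the lectin cultures, and sterile medium with buffer from the buffer cultures. Average the replicate wells, then compare the corrected values across your four runs.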